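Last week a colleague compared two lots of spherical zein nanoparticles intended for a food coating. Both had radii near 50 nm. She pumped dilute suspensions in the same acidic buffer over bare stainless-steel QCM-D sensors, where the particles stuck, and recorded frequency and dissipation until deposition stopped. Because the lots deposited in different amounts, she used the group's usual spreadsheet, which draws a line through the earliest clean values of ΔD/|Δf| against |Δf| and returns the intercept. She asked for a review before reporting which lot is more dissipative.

Nearly everyone would start with that intercept, and whether it can be trusted depends on how the particles are attached. When linkers hold spheres roughly 10 nm or more above a sensor, hydrodynamic interactions persist even in very sparse layers. The ratio then drifts as about |Δf|^−0.15, the intercept moves with the fitting window, and samples should be compared by a in ΔD = a|Δf|^0.85.

Her particles stuck to bare steel, with nothing holding them away from it. They are directly adsorbed, and her choice of analysis is correct. She can finish it with these steps.

1. Confirm that both lots were analyzed at the same overtone and with the same frequency normalization.
2. Zero Δf and ΔD on the stable buffer baseline immediately before deposition. Small offsets have a large effect on a ratio of small signals.
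3. Calculate ΔD/|Δf| from the point where both signals clearly exceed noise and drift, and plot it against |Δf|.
4. Select the initial straight stretch, aiming for less than about 5% area coverage. This step matters most, because |Δf| becomes nonlinear in coverage above that level and ΔD usually passes through a maximum near 20%. If coverage is uncertain, she can image a sensor from a run stopped at the end of the window.
5. Fit ΔD/|Δf| = R₀ + m|Δf| to that stretch in each run. R₀ estimates the ratio for an isolated adsorbed particle.
6. Refit over a somewhat narrower stretch to see that R₀ is stable.
7. Report R₀ for each lot with its units, overtone, fitting range and variation between independent runs.

Her use of the earliest clean points already deals with the unequal final amounts. If the intercepts differ by clearly more than the variation between runs, she can report the lot with the higher one as more dissipative on steel in this buffer.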